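Double the reads in an RNA sequencing library, and some genes' counts barely move. Standard scaling divides them all by one factor anyway, so these genes appear to drop in larger libraries, and can seem correlated with one another.

Bat ecologists often score torpor against skin temperature just before the evening flight. At cool sites a bat may still have cold skin when it leaves, which lowers the cutoff and lets torpor pass as normal. In both cases, the yardstick is trusted to behave in a way that it doesn't.

**Exercise.**

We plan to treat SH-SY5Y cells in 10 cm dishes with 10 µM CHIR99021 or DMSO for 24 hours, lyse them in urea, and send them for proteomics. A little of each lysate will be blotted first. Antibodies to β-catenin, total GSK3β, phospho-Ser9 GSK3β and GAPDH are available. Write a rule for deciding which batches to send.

**Solution.** Any rule needs a yardstick, and one candidate here is the very thing being treated. A reference that sinks under treatment distorts every judgement made against it.

Total GSK3β corresponds to the library's scaling factor and to the bat's departure temperature. If it sinks, good batches will look underloaded, and anything divided by it will look too high. Unlike the ecologist, who can search the same trace for warm readings, we need a separate signal.

At this dose and duration, CHIR99021 does lower total GSK3β in SH-SY5Y cells, besides inhibiting it. The fall can raise phospho-Ser9/total without any extra phosphoprotein. Divide each band by GAPDH, then by the corresponding vehicle value. Send batches with comparable loading and a β-catenin rise beyond the variation between vehicle replicates, fixing the cutoff from several pilot batches. Record phospho-Ser9 without grading on it, and write into the rule that total GSK3β need not match vehicle.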